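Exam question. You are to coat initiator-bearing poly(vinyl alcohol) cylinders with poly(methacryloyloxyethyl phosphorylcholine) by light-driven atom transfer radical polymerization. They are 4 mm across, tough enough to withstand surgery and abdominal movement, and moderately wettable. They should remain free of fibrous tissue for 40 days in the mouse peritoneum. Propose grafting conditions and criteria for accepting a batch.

Model answer. Fracture is the usual concern with gel implants, but these are tough enough for the site.

The open choice is how far to drive a process whose product seems wholly beneficial. Beyond some point, extra drive tends to bring side effects that cancel the gain. A heat-activated gene, for instance, synchronizes DNA replication in fly salivary glands better after 35 °C than after 37 °C, probably because cells recover unevenly from the hotter shock.

The corresponding temptation is to grow polymer until water spreads completely. On this gel, a micrometre brush achieves that but provokes far more fibrosis than no coating, probably because it is rough. A brush of about ten units stays smooth and can prevent encapsulation.

I would therefore use 500 mM monomer with 50 mM sacrificial 2-hydroxyethyl 2-bromoisobutyrate, since chain length is roughly conversion times their ratio. After adding the copper catalyst system, I would sparge with argon for 30 minutes, irradiate at 365 nm for 20 hours and wash thoroughly. An acceptable batch has surface phosphorus, an almost unchanged contact angle, and roughness near 1.5 µm RMS, no higher than the bare gel's.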